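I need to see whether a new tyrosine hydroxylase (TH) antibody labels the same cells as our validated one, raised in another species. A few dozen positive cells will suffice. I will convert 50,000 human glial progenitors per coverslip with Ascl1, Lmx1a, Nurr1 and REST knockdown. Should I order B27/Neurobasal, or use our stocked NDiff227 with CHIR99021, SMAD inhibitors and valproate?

Confusing the two stains would be a worry, but different host species allow separate secondary antibodies.

I would be using one recipe across unlike cell types, which can leave some well below their best. DNA tagging has this problem, since the temperature suited to unfixed nuclei weakens promoter signal in fixed ones. Indeed, our fibroblast-style medium gives glia about a twelfth of the TH efficiency of B27/Neurobasal without the cocktail.

That loss would matter if I were judging the cells or needed many neurons. I am judging agreement between antibodies within individual cells, and even 1–2% of the few thousand neurons formed should supply a few dozen per coverslip. Their rarity cannot change whether the labels coincide. I will use the stocked medium, maintain doxycycline, fix on day 14 and score the double staining.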